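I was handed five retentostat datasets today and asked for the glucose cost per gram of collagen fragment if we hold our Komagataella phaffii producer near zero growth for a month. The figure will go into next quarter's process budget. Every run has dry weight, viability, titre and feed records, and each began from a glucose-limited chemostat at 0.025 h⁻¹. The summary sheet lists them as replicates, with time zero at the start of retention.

Near zero growth, much of the glucose goes to maintenance, so my cost depends heavily on that term. Before averaging, I need the logs from before time zero. A chemostat held for two and a half weeks instead of about twelve days could leave cells needing nearly twice the maintenance, with fewer surviving, however steady it looked.

I'll multiply each chemostat's hours by 0.025 and group the runs by volume changes. Then I'll fit each biomass curve, including death, using qS = μ/YXS + mS + qP/YPS. Uptake qS and production qP are per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum biomass and product yields.

For each group, I'll integrate uptake and production over the month, weighting both by viable biomass, and multiply their ratio by the glucose price.

My budget figure will assume a switch at about seven volume changes and state that as an operating requirement. I won't rescale late runs by two, because the evidence for that factor is thin. If operations wants flexibility, I'll request replicates at both ends of their proposed window.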